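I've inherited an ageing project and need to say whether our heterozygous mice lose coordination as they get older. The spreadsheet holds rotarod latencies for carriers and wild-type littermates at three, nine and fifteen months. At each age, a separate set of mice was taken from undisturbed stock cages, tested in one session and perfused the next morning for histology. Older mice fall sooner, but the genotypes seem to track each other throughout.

Three ages with no genotype gap makes me think about practice. When the same mice return to the rod, the later scores include skill gained on earlier visits, and carriers may learn enough to cover a developing impairment. That would make a late null hard to interpret without animals kept back for that age.

These mice never returned, though. Each set came from stock, ran once and went to histology, so the fifteen-month-olds were as new to the apparatus as the youngest group. No learning could carry over between ages, and an extra motor challenge is unnecessary.

I can treat this as a straightforward cross-sectional comparison. After inspecting the individual trials, I'll calculate a mean latency per mouse and model it by genotype, age and sex. The genotype-by-age interaction will address whether carriers decline faster. I'll also present the genotype difference and its interval at each age. If nothing emerges, my conclusion will be that performance was lower in older mice, with no detectable additional loss in carriers up to fifteen months.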